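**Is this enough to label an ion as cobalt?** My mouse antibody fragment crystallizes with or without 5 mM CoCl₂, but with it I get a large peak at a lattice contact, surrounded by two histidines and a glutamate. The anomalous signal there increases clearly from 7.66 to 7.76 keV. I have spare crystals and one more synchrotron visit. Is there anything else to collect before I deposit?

**Best answer:** Yes, collect on either side of the zinc edge. You have shown that some cobalt is there, but a partly cobalt site would also give that increase. Zinc from buffers, labware or the protein competes well for those residues and could be the main occupant, even if the site needs CoCl₂ to fill. I can't say how likely that is, but you can test it.

Take fluorescence spectra at about 12 keV from crystals grown with and without cobalt. On one fresh crystal, at low dose, repeat your cobalt pair, add 9.60 and 9.70 keV, and bracket the edge of any other metal detected.

Use the same phases and resolution for every anomalous map. Because σ heights vary with noise, convert each peak to A = f″(S) × site peak / mean sulfur peak. Use well-ordered sulfurs, with f″(S) about 0.6 near the cobalt edge and 0.4 near zinc's.

Cobalt scatters at both zinc energies, so look for a step between them. That step in A, divided by 3.4, roughly gives the zinc occupancy. Deposit a mixed site if both metals jump, or cobalt alone if good data show no competing jump.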